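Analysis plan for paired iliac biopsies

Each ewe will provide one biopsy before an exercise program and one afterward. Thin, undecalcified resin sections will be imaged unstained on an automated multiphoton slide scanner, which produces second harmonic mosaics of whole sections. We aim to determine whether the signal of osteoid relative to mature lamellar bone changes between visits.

Regions will be assigned by mineral content. Calling the brightest matrix mature would probably invert them, because deep osteoid is expected to be brighter despite its sparse fibrils, possibly through attenuation by mineral in bone. Each scanned section will itself undergo micrometer-scale X-ray fluorescence mapping of calcium, registered to its mosaic by osteocyte lacunae. Bordering matrix with signal but little calcium will provisionally count as deep osteoid. We will compare (osteoid − background)/(bone − background) between visits, using adjacent, similarly oriented regions. Because supporting evidence is sparse, we will verify the ordering in every biopsy.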